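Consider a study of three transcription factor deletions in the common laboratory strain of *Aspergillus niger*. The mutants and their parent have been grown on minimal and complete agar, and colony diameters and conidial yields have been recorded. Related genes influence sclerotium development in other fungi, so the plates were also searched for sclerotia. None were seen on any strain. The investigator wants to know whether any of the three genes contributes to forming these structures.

Score sclerotia on a separate set of malt extract agar plates containing 1% (v/v) Triton X-100. The laboratory strain makes essentially none on ordinary media, so a defective mutant looks just like its parent. With this detergent it can form them around every colony. The base matters, because induction fails on minimal and complete agar.

Per litre, use 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100. Pour matching plates without detergent to reveal uninduced formation and to measure diameter and conidial yield. Spread 25–100 conidia per 9 cm plate and incubate at 30°C under consistent lighting. On day 6, examine the margins of well-separated colonies under a stereomicroscope and divide their sclerotia by their number. Check on day 14 for delayed formation.

Induction varies, so include the parent on the same medium batch in about three independent runs, and compare within runs. A mutant's zero counts only if the parent responded and the mutant grew adequately on detergent. Report any difference as an effect on Triton-induced sclerotium formation.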